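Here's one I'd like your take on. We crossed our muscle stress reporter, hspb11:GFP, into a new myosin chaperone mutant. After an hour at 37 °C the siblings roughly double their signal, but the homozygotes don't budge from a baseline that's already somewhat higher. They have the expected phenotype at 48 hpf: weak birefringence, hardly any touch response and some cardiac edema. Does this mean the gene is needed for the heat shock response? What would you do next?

Not on this evidence. My bet is that the mutants can't move enough to induce the reporter. Mild heat appears to raise hspb11:GFP by provoking muscle activity, so nearly paralyzed fish could stay flat with an intact heat shock response. Two other explanations deserve a look. The reporter may have little room to rise, since losing myosin chaperones such as Unc45b or Hsp90aa1.1 activates an Hsf1-dependent program in muscle, which fits your higher baseline. Sick muscle may also simply make new GFP poorly.

I'd next compare heated and unheated siblings, with and without about 160 mg/L buffered tricaine during the hour, using 20 to 30 per group. Run heated and unheated mutants alongside, watch whether warming increases movement, and image four to five hours later. I expect tricaine to abolish the siblings' rise. It could have other effects, so confirm with independent paralysis, such as alpha-bungarotoxin.

Run qPCR for hsp70l, endogenous hspb11 and gfp under the same conditions, since the endogenous genes may not follow the reporter. Use pools of 10 to 15 from three clutches, collected immediately after the hour and two hours later. Express everything relative to untreated siblings, because fold change from a raised baseline can mislead.

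- If hsp70l rises strongly in mutants, the general heat shock response works. High, flat hspb11 then suggests immobility, a ceiling or feedback from chronic stress.
- If anesthetized siblings lose hspb11 induction but keep hsp70l induction, immobility could explain your result.
- If gfp RNA rises without more fluorescence, the problem lies in protein production or measurement. Image later, check for saturated pixels, and rely on the RNA.
- If hsp70l also responds poorly, a real defect becomes plausible. Repeat at 24 to 30 hpf, before edema complicates things, and genotype the embryos.

Whole-embryo qPCR can hide a muscle-specific failure, so fix some embryos from the same experiment for an hsp70l in situ and look at the somites.

Before claiming a requirement, I'd want to see failed hsp70l induction in muscle, rescue by the wild-type gene, and normal induction in another mutant with similarly disrupted myofibrils and movement. That last comparison separates a role for your gene from a consequence of damaged or inactive muscle.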